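Dear Tomas,

A bioinformatician would reasonably expect a well-rated predictor of membrane helices to work on her favourite protein family. It may do much worse, probably because related sequences expose the same weakness repeatedly. Adding more relatives won't cure that. Performance established on one class of cases needs checking on the next.

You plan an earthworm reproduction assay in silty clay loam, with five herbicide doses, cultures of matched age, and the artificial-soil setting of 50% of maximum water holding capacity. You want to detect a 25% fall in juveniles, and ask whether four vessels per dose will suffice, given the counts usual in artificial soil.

Your calculation assumes that a standard keeps its meaning in a new material. When it doesn't, every replicate inherits the same error. Artificial soil is your benchmark, and the loam your protein family, although here we know the mechanism. Narrow pores withhold water, so control counts will probably fall below your forecast, and an effect could vanish among near-empty vessels.

Settle moisture before replication. Even at 60%, this kind of soil can be near −1,600 hPa. Use a retention curve to find the water content giving −40 hPa, probably about 75% of capacity. Run untreated pilot vessels at that suction, and calculate the number of replicates from their mean and variance.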